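A nickel column is meant to catch proteins by their histidine tags. Yet tagged proteins fused to positively charged peptides can run straight through, possibly because the tag is hidden or the protein clumps. Overnight incubation with a mild detergent improves capture.

Surface biotinylation counts proteins on a cell's exterior by labeling their lysines. Mouse TMC1 reaches the surface but labels faintly, probably because those lysines lie against the membrane or are held in salt bridges.

Both methods can overlook a molecule whose one handle is out of reach.

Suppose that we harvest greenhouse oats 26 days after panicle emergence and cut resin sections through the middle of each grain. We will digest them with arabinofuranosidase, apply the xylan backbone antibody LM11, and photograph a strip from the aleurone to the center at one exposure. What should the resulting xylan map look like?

This map also relies on one handle, so it will fade wherever that handle is covered.

| Probe | Handle | Suspected obstacle |
|---|---|---|
| Nickel | Histidine tag | Burial or clumping |
| Biotin reagent | Lysines | Membrane, salt bridges |
| LM11 | Xylan backbone | Acetyl groups left by the enzyme |

The analogy can't locate the gap, but in oat its position is known. Expect bright aleurone, weak lobes, and three or four nearly blank layers beneath the aleurone. Calling that band xylan-free would be wrong, because it labels strongly after NaOH.

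Unlike the column problem, this one calls for alkali. Swell adjacent sections in 2 M urea for 30 minutes, wash, and try 0.1 M NaOH for 30–60 minutes at room temperature. Rinse to neutrality, label, and draw the map from those sections.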